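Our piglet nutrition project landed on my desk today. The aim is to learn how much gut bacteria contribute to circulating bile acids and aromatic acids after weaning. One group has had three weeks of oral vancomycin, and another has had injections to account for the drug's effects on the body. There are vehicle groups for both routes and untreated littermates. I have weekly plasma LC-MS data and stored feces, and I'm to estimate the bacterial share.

Subtracting the injected response works only if those piglets' bacteria were spared. In rats, repeated intraperitoneal vancomycin can depress secondary bile acids and hippuric acid despite leaving mostly in urine. If that happens here, my estimate will be too small. The rat evidence is limited and pigs have a different bile acid pool, so I need direct verification.

My first request is fecal drug and community measurements for both routes. Meanwhile, I'll take log10 of each value over the same week's untreated median, fit fixed treatment and day effects with a random piglet effect, and cluster the drug-versus-vehicle t-values of responsive metabolites. Should the injected group join the oral group, with several secondary bile acids down week after week, I'll abandon the subtraction.

Low hippuric acid won't decide matters, because host conjugation and kidney injury also affect it, so I'll order renal markers. A rise in taurine-conjugated primary bile acids is the more selective exposure signal in rats, but even there its absence doesn't establish an undisturbed gut.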